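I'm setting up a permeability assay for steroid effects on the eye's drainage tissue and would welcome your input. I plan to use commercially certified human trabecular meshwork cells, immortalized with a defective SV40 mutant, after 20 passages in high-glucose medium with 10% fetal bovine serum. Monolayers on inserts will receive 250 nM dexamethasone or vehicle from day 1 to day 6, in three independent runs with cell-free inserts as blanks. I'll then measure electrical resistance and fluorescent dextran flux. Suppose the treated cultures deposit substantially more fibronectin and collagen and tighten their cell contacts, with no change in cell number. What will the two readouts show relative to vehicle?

Resistance and tracer assays on inserts were developed on epithelia and tight endothelia. They rely on a continuous cell sheet whose intercellular spaces limit transport, with enough resistance to stand out from the filter. Trabecular meshwork cells do form confluent sheets, but these are leaky, typically adding only a few tens of ohm square centimetres as a rough guide. The blank will therefore be a large part of your reading, and temperature or electrode position could obscure a change of a few ohms. That limits precision without reversing the effect, and your cell-free inserts and consistent measuring conditions should handle it. Dextran is a useful complement because it is hindered by both narrower gaps and denser matrix, whereas small ions pass through matrix fairly easily.

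I also considered whether an immortalized line at passage 20 still represents the tissue. Such lines can drift or lose responses such as myocilin induction, and certification does not guarantee that phenotype. To change your prediction, though, the cells would have to respond in a way that opens the barrier. You have specified more matrix and tighter contacts, which are the expected meshwork responses to steroid and would restrict passage whatever the line's ancestry. Identity bears on how far you extrapolate to the eye, but not on the direction of these readings. Unchanged cell number also excludes cell loss or extra growth as an explanation.

You should see higher electrical resistance and lower dextran flux with dexamethasone than with vehicle. Expect a modest absolute rise in resistance, mainly from the tighter contacts, with both contacts and matrix reducing flux. Subtract the blank resistance and multiply by membrane area, and calculate dextran permeability from the linear part of its accumulation. Together these would indicate a less permeable layer, consistent with steroid-induced outflow resistance, although neither measures pressure-driven flow directly.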